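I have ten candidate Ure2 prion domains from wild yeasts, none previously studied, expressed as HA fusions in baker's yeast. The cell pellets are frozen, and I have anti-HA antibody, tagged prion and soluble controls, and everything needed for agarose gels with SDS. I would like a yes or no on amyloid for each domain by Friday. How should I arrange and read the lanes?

Give every domain two lanes, one boiled in SDS buffer for about 7 minutes and one left unheated, and mark a provisional yes if either contains a polymer smear. Do not require the smear to boil away. Unfamiliar amyloids can partly withstand boiling, and some migrate only afterward, leaving the unheated lane looking negative. Others dissolve with heat, which is why you need both lanes. Make sure your heat-sensitive prion control falls to monomer. The unusual patterns rest on scant evidence, so check those hits with thioflavin T in cells.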